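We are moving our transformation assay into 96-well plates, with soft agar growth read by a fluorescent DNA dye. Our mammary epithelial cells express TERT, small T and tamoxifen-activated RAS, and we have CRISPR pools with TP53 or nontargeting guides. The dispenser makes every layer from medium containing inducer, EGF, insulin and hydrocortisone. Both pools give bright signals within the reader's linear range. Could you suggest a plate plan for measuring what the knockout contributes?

Change the dispensing medium first. Continuous supplements can let p53-intact cells grow in agar, narrowing the difference whichever instrument reads it.

For half the plate, use washed cells and prepare both layers and the overlay with inducer but without EGF, insulin or hydrocortisone. After three days, begin equal-volume complete feeds with inducer. Supplement the other half throughout, and put both pools in each half.

The delay should dim mainly the nontargeting wells. Its timing is unproven in this format, so confirm colonies microscopically, and report the deprivation with your result.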